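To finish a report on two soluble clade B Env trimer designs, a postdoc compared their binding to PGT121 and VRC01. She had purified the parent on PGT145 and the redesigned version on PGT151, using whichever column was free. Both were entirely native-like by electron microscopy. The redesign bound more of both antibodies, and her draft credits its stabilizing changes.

The customary reading assigns any binding difference to the design once both proteins pass structural checks. Its flaw here is that the column changed too. Each antibody column collects its own population of glycoforms, which can differ at epitopes well outside its footprint. Moving from PGT145 to PGT151 could by itself raise V3-glycan and CD4-site binding. Support for that direction comes from only one genotype, but it offers a rival explanation.

She should take one harvest of each design and purify portions on PGT145, PGT151 and the less selective 2G12, keeping size exclusion constant. She should then measure the full epitope panel by surface plasmon resonance, matching trimer capture rather than normalizing to another Env epitope. Binding levels deserve their own comparison, because similar off-rates can conceal different occupancy.

Differences between columns within one design reveal the purification effect, which site-specific glycan analysis can help interpret. If the redesign's advantage persists on each column, her claim is supported. Until then, the draft should leave the cause open.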